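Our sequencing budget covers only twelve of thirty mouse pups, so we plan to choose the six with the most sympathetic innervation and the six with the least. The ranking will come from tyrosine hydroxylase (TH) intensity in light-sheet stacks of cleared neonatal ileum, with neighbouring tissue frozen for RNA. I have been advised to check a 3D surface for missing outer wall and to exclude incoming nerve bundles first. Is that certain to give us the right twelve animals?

No. It is a workable way to rank pups on matching anatomy, but its effect on your ranking can't be promised, because the support is what images show and the resulting changes in TH have not been quantified.

You should still do it. Cleared neonatal mouse ileum can pass for intact while missing a stretch of outer wall and its myenteric plexus, and the bundles running into it fluoresce intensely. A retained bundle may push a pup up your list. Lost plexus may push one down, although the accompanying loss of dim muscle could cancel or reverse that. Ranking whole pieces risks spending your budget on differences in what tissue was present.

Render an autofluorescence surface for all thirty pups, including those with middling values. Reject areas where the submucosal plexus lies bare, keeping only wall in which both plexuses are complete. Remove the bundles, mucosa and luminal material, then divide the remaining TH intensity by the remaining volume. Rank on that figure, and send the top six and bottom six for sequencing.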